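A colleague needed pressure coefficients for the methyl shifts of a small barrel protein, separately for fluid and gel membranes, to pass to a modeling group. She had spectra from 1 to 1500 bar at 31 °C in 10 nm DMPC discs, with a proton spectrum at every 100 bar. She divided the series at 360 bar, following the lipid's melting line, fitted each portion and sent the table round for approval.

The dividing pressure must be checked before these coefficients go out. A single small barrel can make the surrounding DMPC behave as if it were about 10 °C warmer, adding some 600–650 bar to the gelation midpoint. Here that suggests 60 × (31 − 25) + 625, or nearly 1000 bar. About half of her "gel" points probably describe mostly fluid discs, so that fit would mix two environments.

She should plot acyl-chain intensity from her existing proton spectra and find the sigmoidal inflection. This measurement takes precedence, since the estimated offset may not transfer to her protein. A slightly warmer run should move the inflection upward, and a low-melting unsaturated analog should remove it.

She can then refit on either side, omitting the transition region. If too few high-pressure points remain, repeating near 25 °C will provide more. Any methyl that develops a second peak needs each peak tracked separately.

The modelers should also be told that "gel" describes the outer lipids. Simulations suggest that the two shells bordering the protein remain fluid-like.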